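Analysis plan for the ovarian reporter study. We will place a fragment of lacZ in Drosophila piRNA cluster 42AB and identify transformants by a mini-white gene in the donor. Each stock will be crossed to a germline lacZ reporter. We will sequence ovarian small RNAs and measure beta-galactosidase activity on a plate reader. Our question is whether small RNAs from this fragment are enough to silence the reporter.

The primary analysis will use alleles from which mini-white has been removed. At cluster 38C1, a retained 3xP3-DsRed cassette hides the weakening of SD-Mad drive by a Responder insert, although that insert's small RNAs are overexpressed. Abundant lacZ reads would therefore not validate a negative result. Whether mini-white at 42AB behaves similarly is unsettled, so we will start with excision and keep the marked allele as a check.

The donor will carry loxP sites around mini-white. After Cre exposure, PCR must show loss of the marker and retention of the fragment. In one matched background, we will assay three independent excision lines, the marked allele, a Cre-exposed parental chromosome and a marker-free empty insertion. The last two control for the crosses and for disturbance of the cluster.

Our main comparison is reporter activity in the excision lines against the empty insertion. The marked stock may serve in later runs of this assay if it matches its excised derivatives. We will report failure to silence only from marker-free lines, for the dose and reporter tested.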